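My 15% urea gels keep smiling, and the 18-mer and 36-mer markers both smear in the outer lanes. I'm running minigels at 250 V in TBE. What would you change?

I'd drop to about 150 to 180 V first. Smiling usually means the centre of the gel is hotter than the edges, and cooler edges also denature less well, which could explain the smearing.

1. Even out the temperature. Pre-run for 20 to 30 minutes and, if your tank allows, fill the outer chamber to cover most of the plates. Keep the gel warm and avoid ice.
2. Check for leaks. Fill the inner chamber alone and watch it for five minutes, since leakage at the gasket or spacers distorts outer lanes. Use fresh TBE at the same strength as in the gel.
3. Flush each well immediately before loading, because leached urea quickly spoils bands.
4. Load evenly. Use about 5 µL per lane with similar salt levels, and put loading buffer in empty wells. Heat samples in formamide loading buffer at 95 °C for three minutes first.

On the next run, put the same marker mix in the centre and at both edges. If only the edges still smear, suspect poor polymerisation by the spacers, and recast with fresh APS or try a precast gel. If every lane smears, load less and try fresh markers. For a gel that matters in the meantime, keep your samples out of the outermost lanes.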